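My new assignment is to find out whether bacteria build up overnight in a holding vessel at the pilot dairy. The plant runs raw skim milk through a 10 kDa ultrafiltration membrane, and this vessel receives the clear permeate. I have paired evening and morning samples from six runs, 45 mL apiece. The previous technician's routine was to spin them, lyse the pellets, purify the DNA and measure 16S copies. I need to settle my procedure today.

Seeing raw milk on the process diagram makes me think about the first pellet. When milk itself is centrifuged untreated, casein comes down in a clot with the bacteria. If proteinase K and DNase depletion follows, a short EDTA treatment of that clot gives less signal than putting EDTA into the milk beforehand.

What actually reaches my vessel, though, has passed through a 10 kDa membrane. Casein micelles stay on the other side, as do bovine cells. My samples are mostly water, lactose and salts, plus any bacteria picked up downstream. Nothing there can form a casein clot, so I have no reason to add EDTA.

I will keep the existing routine, spinning directly and extracting each evening and morning pair together with a blank. A template dilution will check for inhibition. For each run, I will calculate the fold change as (1 + E)^ΔCt, taking efficiency E from my standard curve and ΔCt as evening minus morning. Ratios consistently above one will indicate that bacterial DNA accumulates overnight.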